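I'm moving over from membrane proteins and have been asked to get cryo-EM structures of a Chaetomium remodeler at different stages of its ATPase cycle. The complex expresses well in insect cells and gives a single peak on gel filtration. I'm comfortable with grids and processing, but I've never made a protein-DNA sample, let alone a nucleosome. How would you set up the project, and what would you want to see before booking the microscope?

I'd start with one well-behaved nucleosome and one state, ADP-BeFx, and expand once that gives a map. Most of the new work is biochemistry.

1. Choose the DNA for your remodeler. Widom 601 with a linker on one side is the usual start, with about 40 bp for ISWI or Chd1 and 80 bp for INO80. Make a few hundred micrograms by PCR and anion exchange, plus a fluorescent version for assays.

2. Buy or borrow recombinant human or Xenopus octamer to learn on, and make a small batch with Chaetomium histones too. Mix octamer with DNA in 2 M NaCl at molar ratios of about 0.9 to 1.3, and dialyze gradually to low salt overnight. Scale up the ratio giving one sharp band and little free DNA on a 5% native gel. Store at 4°C, unfrozen, for a few weeks.

3. Show binding by gel shift and ATP-dependent sliding, or exchange if that is its job. A single gel filtration peak doesn't establish activity. Compare rates with both octamers on identical DNA at saturating enzyme, and use Chaetomium histones for grids if they are clearly faster. Xenopus histones slow yeast INO80 and can mask its nucleotide-dependent conformational changes. Your enzyme may be less fussy, but check matched histones before concluding that two states look the same.

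4. Assemble at about 1 µM nucleosome with a 1.2 to 2-fold remodeler excess in 20 mM HEPES pH 7.5, 50 mM KCl, 2 mM MgCl2 and 1 mM DTT. If mixing causes precipitation, dialyze down from higher salt.

5. Add 1 mM ADP, 1 mM BeCl2 and 5 mM NaF, remembering that beryllium is highly toxic. Follow with apo and ADP. Alternatively, freezing shortly after adding ATP can capture more states, but needs much more data.

Before booking, I'd want reproducible activity, a mostly shifted nucleosome band, all subunits and histones migrating together, and intact particles by negative stain. Mass photometry is a quick stoichiometry check, although dilution can dissociate the complex. Book a screening session first, and collect only when 2D classes show the remodeler on the nucleosome.

Expect dissociation at the air-water interface, so prepare native and crosslinked samples together. Try 0.05% glutaraldehyde for ten minutes on ice after adding nucleotide, quenched with Tris, and fall back on GraFix or a graphene oxide support.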